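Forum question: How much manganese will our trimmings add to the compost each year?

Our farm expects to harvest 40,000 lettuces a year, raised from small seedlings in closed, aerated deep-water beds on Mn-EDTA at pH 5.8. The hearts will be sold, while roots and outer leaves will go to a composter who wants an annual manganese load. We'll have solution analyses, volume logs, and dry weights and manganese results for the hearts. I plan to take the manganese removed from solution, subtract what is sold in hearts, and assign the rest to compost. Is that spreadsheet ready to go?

Best answer: Not yet, because it would overstate the compost load, probably by more than double. When lettuce grows in closed, aerated deep water, roughly half the manganese supplied is recovered from neither the crop nor the solution. Removal from solution is about twice what the whole plants contain, and your subtraction would put all of that excess into the trimmings. Its real destination hasn't been pinned down, but the gap remains when roots are analyzed, so you can't assign it to them.

Measure the trimmings directly for one crop.

1. Take a few representative whole plants and cut them as your packers would, into hearts, outer leaves, roots and stem bases.
2. Dry each part at 80 °C to constant mass and weigh it. Have each analyzed for manganese and potassium alongside a reference material. Don't reuse the heart concentration for outer leaves, as mature leaves can run two to six times as high in manganese as young ones. Published values vary too widely to help.
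3. Multiply dry mass in grams by concentration in mg/g for each part. Add the discarded parts to get milligrams composted per plant.
4. Multiply by 40,000 and divide by 1,000 for grams per year. If the trimmings held 0.3 mg per plant, for example, the load would be 12 g.
5. To complete the budget, total all parts, hearts included, and scale to the bed. Compare that with the measured starting amount plus every addition, pH adjuster included, minus the final amount. Agreement within about 10% means solution removal is a fair measure of uptake under your conditions. If both elements disagree, look at volumes and drying. If only manganese is short, give the difference its own "unaccounted for" row.

Repeat this if you change crop, harvest stage or system. Should the composter need something sooner, call your subtraction a maximum and leave it undiscounted, since the missing share ranges from zero to over half between systems. For the annual declaration, use the figure measured in the trimmings.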